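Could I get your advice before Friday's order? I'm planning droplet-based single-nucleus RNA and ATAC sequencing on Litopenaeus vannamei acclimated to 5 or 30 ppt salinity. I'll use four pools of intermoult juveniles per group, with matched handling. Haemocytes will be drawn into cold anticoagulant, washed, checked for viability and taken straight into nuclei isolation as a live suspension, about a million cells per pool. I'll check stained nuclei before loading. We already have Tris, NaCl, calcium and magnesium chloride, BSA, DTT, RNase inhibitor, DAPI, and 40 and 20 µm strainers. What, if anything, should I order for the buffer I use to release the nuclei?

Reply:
Your starting material decides most of this. Freezing and grinding help break open tissue, but you will have live, separate cells with intact membranes, and nothing on your shelf dissolves those membranes. Dilute Tris and salt would burst some haemocytes osmotically, but probably unevenly, leaving cytoplasm attached and perhaps favouring particular cell types. With a million cells per pool, I would not rely on that or accept the losses from douncing. You need detergent, which also helps the transposase reach the chromatin.

I considered whether marine cells need a saltier lysis buffer, especially with your two salinities. Osmotic support matters during collection and washing, while you want them alive. Once you are deliberately opening them, a conventional low-salt buffer with magnesium is reasonable. These shrimp also regulate their haemolymph well, so the groups differ much less internally than their tanks do and can share one recipe.

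Clotting is a more specific concern. Haemocytes release a calcium-dependent transglutaminase, and any remaining plasma protein could then be cross-linked around your nuclei. Washing removes most of that substrate, but there is no reason to restore the calcium your anticoagulant took away. Granule contents could also promote melanisation or damage RNA, although cold handling, DTT, BSA and RNase inhibitor already give reasonable protection, so I would buy nothing further for that.

On Friday, order IGEPAL CA-630, Tween-20 and digitonin. Start with 0.1%, 0.1% and 0.01%, respectively, in 10 mM Tris at pH 7.4, 10 mM NaCl, 3 mM magnesium chloride, 1% BSA, 1 mM DTT and RNase inhibitor. Leave the calcium out, and use spare haemocytes to compare roughly one, three and five minutes on ice, choosing the shortest exposure that gives clean, smooth nuclei under your planned staining. I am confident these reagents will cover your needs, though the best timing is less predictable.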